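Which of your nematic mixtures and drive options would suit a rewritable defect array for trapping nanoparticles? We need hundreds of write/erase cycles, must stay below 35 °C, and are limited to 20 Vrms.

I don't have mixtures of my own to supply, but I'd choose a dual-frequency nematic, such as MLC-2048 if you can source it. It lets you drive both writing and erasing electrically at room temperature.

Start with a 3 to 5 µm ITO cell, photopatterned to set the defect positions, with a line-free lowest energy texture. Measure the crossover frequency in your cell and hold the temperature near 25 °C, because crossover rises steeply with warming. To write, try 1 kHz followed immediately by about 50 kHz at 14 to 20 Vrms. Use no DC offset. Keep the 50 kHz bursts to a few seconds to limit heating. Most bench generators reach only about 7 Vrms, so you may need an amplifier.

Low frequency alone can let lines return after erasing. Sweep down through crossover at about 8 Vrms over tens of seconds, so director fluctuations break them up, then hold below crossover and switch off. Reliability over hundreds of cycles is uncertain.

If the traps can always return to the same sites, E7 on a patterned surface is simpler, needing just 1 kHz, though recovery is passive. If the sites must move, use addressable electrodes, for example with a negative anisotropy nematic and homeotropic alignment to make umbilic defects. Avoid 5CB, which clears at about 35 °C.

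Run a hundred cycles without particles, checking after each erase that unwanted lines stay gone with the field off. Then add well dispersed particles at around 0.01 wt%, since aggregates pin defects and may limit your cycle life.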